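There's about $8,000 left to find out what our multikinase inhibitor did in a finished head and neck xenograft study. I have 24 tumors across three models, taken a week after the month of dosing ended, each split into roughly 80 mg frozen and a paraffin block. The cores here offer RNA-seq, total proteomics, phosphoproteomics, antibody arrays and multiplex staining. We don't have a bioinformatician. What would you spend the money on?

I'd spend most of it on phosphoproteomics, provided the tumors were frozen promptly. After weeks of dosing, targets and their substrates can stay less phosphorylated for a week or more despite plasma clearance. That can happen with dasatinib but may not with your drug, so pilot one model's treated and control tumors first.

Start with H&E on all 24 and a pathologist's blinded read, for roughly $1,000. Get quotes, including analysis, for isobaric labeling, with phosphotyrosine enrichment if your targets are tyrosine kinases. Have the core normalize to unenriched peptides, since centering on phosphopeptides can erase a broad decrease. Compare treated with control within each model, looking for targets and substrates falling together, and check that tumor size or composition doesn't explain it.

If the pilot shows that pattern, run the other models. With about four per group, trust large effects that recur across models. Suppression can persist even in regrowing tumors, so it doesn't prove growth depended on those targets.

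Otherwise, put about $4,500 into one multiplex panel, including image analysis of viable regions. I'd use pan-cytokeratin, Ki-67, cleaved caspase-3, mouse CD31, alpha-SMA and F4/80, favoring antibodies the core has validated.

RNA-seq can miss a shared phosphorylation change. Use it only to ask what the surviving cells became in the most responsive model, with core analysis separating human from mouse reads.

Late samples can't distinguish direct inhibition from lasting tissue change. If you need evidence of direct inhibition, blot a few fresh tumors collected two to four hours after a dose.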